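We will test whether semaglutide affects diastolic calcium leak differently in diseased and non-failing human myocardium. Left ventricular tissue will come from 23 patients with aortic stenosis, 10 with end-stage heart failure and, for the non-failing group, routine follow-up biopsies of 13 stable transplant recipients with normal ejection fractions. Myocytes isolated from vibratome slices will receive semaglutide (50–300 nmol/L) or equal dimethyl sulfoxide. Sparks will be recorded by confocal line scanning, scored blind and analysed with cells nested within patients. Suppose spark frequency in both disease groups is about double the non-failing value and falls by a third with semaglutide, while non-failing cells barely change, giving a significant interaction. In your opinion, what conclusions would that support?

Let's follow a reference myocyte from the patient to the microscope. It lives in a graft, so could rejection have injured it? These recipients are stable, with normal ejection fractions, and their biopsies are routinely graded for rejection. Substantial unnoticed injury across thirteen patients is unlikely. Injury would also tend to increase sparks, narrowing the twofold gap we see.

Our cell has also been living with denervation and probably tacrolimus, which can affect ryanodine receptor regulation. It then spends hours being sliced, digested, washed and returned to calcium. Acute nerve and hormone influences fade in every group, although bound drug and longer-term adaptations may persist. Again, we would expect tacrolimus to increase leak, if anything. To create our interaction, that history would have to nearly abolish the semaglutide response while leaving spark frequency low. That is possible, but it is simpler to suppose that these cells have little excess leak to correct.

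Finally, our cell reaches the scan line. Could it spark so rarely that we miss a fall? If we call its rate 1, diseased cells go from 2 to about 1.3, and the same proportional effect would take it to 0.67. Half the disease rate should leave room to measure that. We should express the interaction as rate ratios and check the reference group's interval, but a fall of a third against almost none is not merely a consequence of different baselines.

We can therefore conclude that semaglutide acutely lowers spark frequency in myocytes from both disease groups, more than in non-failing cells, removing roughly two thirds of the excess. That supports partial normalization of spark-mediated diastolic leak, provided the remaining sparks are not larger. We should describe the reference as non-failing transplanted myocardium, and the result does not establish zero effect in healthy hearts, a mechanism or clinical benefit.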